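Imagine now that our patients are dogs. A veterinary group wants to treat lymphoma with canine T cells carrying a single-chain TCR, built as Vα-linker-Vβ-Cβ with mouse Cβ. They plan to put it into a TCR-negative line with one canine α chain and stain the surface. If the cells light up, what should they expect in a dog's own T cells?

They cannot tell yet. With human chains, a lone α can carry this design to the surface, and competing β can remove most of that pairing. In dogs, that is a possibility to test. So silence CDR3α, confirm surface expression without multimer binding with Cα, and add parental α with and without canine β from another Vβ family. Restored binding signals Vα replacement. Competition can hide working hybrids, so also measure binding and function with parental α versus Cα in primary canine T cells. Decide on the construct only then.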